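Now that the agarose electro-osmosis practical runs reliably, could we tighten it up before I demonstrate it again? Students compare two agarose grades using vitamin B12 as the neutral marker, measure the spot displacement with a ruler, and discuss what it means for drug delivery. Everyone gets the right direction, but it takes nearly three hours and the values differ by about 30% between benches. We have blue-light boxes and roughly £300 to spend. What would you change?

I'd shorten the run with precast gels and a stronger field, and replace ruler readings with photographs. The 30% probably comes mostly from judging the centre of a broad spot that has barely moved, plus different fields between tanks.

- Cast the gels beforehand. Use 1% agarose, 3 mm thick, from one buffer batch, and refrigerate them sealed. This should save 30 to 45 minutes if students currently pour their own.
- Run both grades side by side in each tank. Their ratio then cancels much of the variation in field and temperature.
- Standardise the field. Mark a buffer fill line, use the same V/cm everywhere, and have students report mobility (speed divided by field).
- Try half-strength buffer in both gel and tank, at 8 to 10 V/cm for 30 to 40 minutes. Lower ionic strength increases electro-osmosis and reduces heating. Back off if the gel warms beyond about 30 °C.
- Load small, concentrated samples. About 3 to 5 µL of 5 to 10 mg/mL B12 gives a clearer centre.
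- Photograph every ten minutes with the power off and a ruler level with the gel. Students can find the spot centre in ImageJ and fit position against time, which removes the error in the starting point.

B12 isn't usefully fluorescent, so white backlighting and the photograph's green channel will serve better than your blue boxes. I'd spend roughly £120 on LED tracing pads, £80 on phone stands and the rest on consumables. Fluorescein would make use of the blue boxes as an optional extra lane, showing how an anionic drug can move against the flow.

Pilot it on two benches first, aiming for a 90-minute session with the drug delivery discussion during the run. Have everyone measure one shared photograph too. If they disagree, tighten the analysis instructions, and if they agree but benches still differ, check the tanks and power supplies.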